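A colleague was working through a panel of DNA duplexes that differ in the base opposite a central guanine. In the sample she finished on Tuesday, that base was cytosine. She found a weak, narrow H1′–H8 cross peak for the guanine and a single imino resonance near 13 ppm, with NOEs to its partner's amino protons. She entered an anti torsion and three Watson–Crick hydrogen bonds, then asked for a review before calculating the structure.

Her restraints are appropriate. The reviewer would have hesitated if the opposing base had been another guanine, since such pairs can flip between syn–anti and anti–syn and broaden the syn NOE until it looks weak. Here the partner is cytosine, and the imino shift and amino contacts show normal Watson–Crick pairing. With no broadening, the weak cross peak simply reflects the longer H1′–H8 distance of an anti base. She needs no modified strand for this sample and can calculate the structure as planned.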